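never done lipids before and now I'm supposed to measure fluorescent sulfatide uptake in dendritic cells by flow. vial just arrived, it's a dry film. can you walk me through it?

I'd make a solvent stock, then feed the lipid to the cells on albumin. Let the vial reach room temperature before opening, and dissolve the film at 1 mg/mL in 2:1 chloroform/methanol, unless the datasheet says otherwise. Work in a fume hood with glass syringes and vials. Aliquot, dry under nitrogen and store dark at −20 °C with PTFE-lined caps.

On the day, dissolve 20 nmol in 20 µL of DMSO, warming and bath sonicating until the film is gone. Vortex this into 1 mL of warm serum-free medium containing 1.3 mg of fatty-acid-free BSA, giving a 20 µM complex.

Use about 200,000 cells per tube in serum-free medium. Try 0.5, 1 and 2 µM for 15, 30 and 60 minutes at 37 °C. Include vehicle-only cells, single-stain controls and a matched set on ice to estimate surface binding.

Stop with cold buffer, then wash three times for ten minutes in cold 2% fatty-acid-free BSA. Stain for viability and CD11c, keep cold and run unfixed, comparing median fluorescence in live singlets.

Check your label before choosing antibodies, since NBD and green BODIPY occupy the FITC channel. BSA strips long-chain analogues poorly, so if the ice control stays bright, quench green surface fluorescence with trypan blue and confirm internalization by microscopy.

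If you only need to load the cells and the signal is weak, try mixing 5 nmol in 1.5 µL methanol with 1.5 µL FuGENE HD for about 2 mL of medium, checking viability and activation against BSA. This cationic reagent carries anionic sulfatide in much as it does DNA, so stay with albumin to measure the cells' own uptake.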